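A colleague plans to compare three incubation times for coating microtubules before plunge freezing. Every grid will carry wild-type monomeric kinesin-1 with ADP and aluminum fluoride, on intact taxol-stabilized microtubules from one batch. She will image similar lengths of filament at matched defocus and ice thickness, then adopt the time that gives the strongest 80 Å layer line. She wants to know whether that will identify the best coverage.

Her plan is sound. The layer line can misrank coverage when specimens differ in how orderly their heads or lattices are, as is probably the case between the N255K mutant and wild type. Such comparisons call for sums of aligned segments and a binding assay. Here, every grid has the same wild-type motor in ADP and aluminum fluoride, which forms a well-ordered complex, on the same intact lattice. Differences in the line will therefore track occupancy. She should go ahead and choose the incubation time with the strongest line.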